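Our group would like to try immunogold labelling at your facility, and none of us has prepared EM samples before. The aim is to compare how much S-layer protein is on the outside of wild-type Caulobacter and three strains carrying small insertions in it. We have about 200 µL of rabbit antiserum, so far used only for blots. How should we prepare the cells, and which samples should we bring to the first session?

I'd start with whole-mount labelling of intact cells, which needs no embedding or sectioning. Bring wild type, all three insertion strains and, if possible, an rsaA deletion. Include extra wild type for a no-primary control and a preimmune or normal rabbit serum control.

Grow 5 mL of each in PYE at 30°C to an OD600 of about 0.3 to 0.6, and bring them live, with spare medium. The S-layer needs calcium, so avoid EDTA, phosphate buffers, vortexing and hard spins. At the session, we would adsorb cells to coated nickel grids, block with BSA, apply antiserum and then 10 nm anti-rabbit gold, and stain lightly.

Bring about 20 µL of serum, since each grid needs only a drop of diluted antibody. Blot performance doesn't guarantee recognition of the assembled layer, so first try immunofluorescence on wild type and the deletion at 1:50, 1:200 and 1:1,000.

The insertions could change antibody binding as well as protein abundance, so fewer gold particles won't necessarily mean less S-layer. Check by extracting equal amounts of cells with HEPES at pH 2 and comparing RsaA on a Coomassie gel, which is also your better measure of quantity. Save the culture supernatants to check for shedding.

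Once labelling works, count particles per unit area on about 30 cells per strain from each of three cultures.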